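Read hastily, a low count with receptor-binding probes means that a tumour holds few T cells specific for a self antigen. But impaired cells can escape these probes, probably because their receptors are too few or bind too weakly.

Similarly, surface staining for the marker CD161 can suggest that few cytokine-producing T cells carry it. The strong stimulus used to reveal cytokines itself lowers surface CD161, probably by internalisation. Both counts fail because the cells' condition weakens their identifying signal.

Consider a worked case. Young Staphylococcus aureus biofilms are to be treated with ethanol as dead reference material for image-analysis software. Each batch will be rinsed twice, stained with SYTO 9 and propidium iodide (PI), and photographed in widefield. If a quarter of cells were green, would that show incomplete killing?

PI corresponds to the probe, and nucleic acids to its vanishing target. Emptied cells would escape it, so a good batch might be rejected. They can even look alive, because SYTO 9 also binds the perimeter, where PI does not displace it. Nucleic acid loss is inferred, and laboratories disagree, so verify the pattern locally.

Unless extracellular PI staining is substantial, a quarter is only the maximum surviving share. Resolve the green cells by structured illumination, class hollow rings as damaged, and plate the batch before declaring that anything survived.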